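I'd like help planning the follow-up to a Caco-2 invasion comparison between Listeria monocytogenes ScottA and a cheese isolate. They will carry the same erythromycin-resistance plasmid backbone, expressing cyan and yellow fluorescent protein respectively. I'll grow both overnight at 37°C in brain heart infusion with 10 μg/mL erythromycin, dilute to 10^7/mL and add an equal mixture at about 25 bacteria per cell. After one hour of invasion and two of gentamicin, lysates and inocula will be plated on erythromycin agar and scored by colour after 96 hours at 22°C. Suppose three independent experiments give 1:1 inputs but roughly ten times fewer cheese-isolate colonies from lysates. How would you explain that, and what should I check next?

Let's start with what the labels do besides colouring colonies. Fluorescent proteins cost resources, and one could burden its host more. But these are closely related proteins on the same backbone, and we'd need a tenfold penalty in a three-hour assay. A modest effect is plausible, while one that large is unlikely without obviously poor growth.

Erythromycin plating also hides bacteria that lose the plasmid. We'd need about 90% loss in the cheese isolate alone within a few generations, after selection overnight and a 1:1 input on the same agar. That is also unlikely.

Could gentamicin or lysis selectively kill that isolate? Intracellular bacteria are largely sheltered from gentamicin over two hours, and Listeria generally tolerates mild lysis. Both strains share each well, so we have little reason to expect a tenfold difference there.

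We should read this as a real invasion deficit in the cheese isolate, most likely from defective internalin A. Caco-2 entry depends heavily on its binding to E-cadherin, and truncations are common in food isolates. We'd first sequence inlA for premature stop codons and check for surface-anchored protein, including a colour swap in the next assay. If inlA is truncated, we'd test whether complementation restores entry. If it is intact, we'd examine its expression, PrfA function and motility.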